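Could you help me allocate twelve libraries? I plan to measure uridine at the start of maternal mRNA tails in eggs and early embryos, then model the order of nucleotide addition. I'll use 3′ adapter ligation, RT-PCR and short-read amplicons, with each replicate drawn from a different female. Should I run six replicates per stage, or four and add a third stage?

Pseudoreplication is the usual worry, but separate females take care of that. What concerns me is that all twelve measurements share one technique, whose contribution to the error will never appear in their scatter. Eye-tracking analysts meet this when a permutation test holds a fitted model constant: significance can vanish once they refit from different starting values.

Your constant is ligation-PCR, and your model could confidently describe an early uridylation step that is largely technical. Such amplicons can show first-position uridine about as often as adenosine when other methods find little, for unknown reasons.

Neither replication nor reanalysis excludes that bias. I'd keep two stages, each with four amplicon libraries and two independently prepared ribodepleted RNA-seq libraries. Sequence the latter deeply enough for a few dozen junction reads per transcript. Compare non-A frequency and position between methods, and model only what both support.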